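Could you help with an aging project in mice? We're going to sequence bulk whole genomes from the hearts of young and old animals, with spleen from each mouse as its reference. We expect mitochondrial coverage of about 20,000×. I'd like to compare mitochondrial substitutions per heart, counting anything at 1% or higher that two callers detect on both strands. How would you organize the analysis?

Very deep bulk sequencing can yield excess mitochondrial T>G calls at a 1% cutoff, even with filters like yours. This is known from human tumors, where the calls may be artifacts. Whether mouse heart behaves similarly is open, so check before counting.

1. Make your calls as planned, then split them into 1–5% and above 5%.

2. For each age group, plot the substitution spectrum of both bins by strand. Show the control region separately, using mouse coordinates.

3. If the bins agree, use the lower cutoff and confirm the calls central to your conclusion in an independent library.

4. If the low bin is richer in T>G or loses strand bias, try a 5% cutoff first. Use 5% as well if you have too few calls to compare.

State the cutoff with your results, and don't read a small count above 5% as meaning that hearts have few mutations below it. If the age question turns on those faint variants, validate them in independent, error-corrected libraries and then compare young with old.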